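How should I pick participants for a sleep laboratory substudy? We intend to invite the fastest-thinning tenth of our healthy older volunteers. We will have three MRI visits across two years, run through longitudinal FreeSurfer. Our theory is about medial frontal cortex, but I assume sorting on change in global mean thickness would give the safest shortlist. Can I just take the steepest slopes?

That shortlist would largely reflect error. Two-year slopes have reliability around 0.25, and global thickness offers little advantage over a typical region.

Stay with medial frontal cortex and work out S/(S + E/T) from similar cohorts. Here S is the variance of long-term slopes in percent per year, E is half the variance of separate-day percentage rescan differences, and T is the sum of squared deviations of visit years from their mean. Keep scanning to six or eight years, when reliability typically reaches 0.7 to 0.8, and send the invitations then.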